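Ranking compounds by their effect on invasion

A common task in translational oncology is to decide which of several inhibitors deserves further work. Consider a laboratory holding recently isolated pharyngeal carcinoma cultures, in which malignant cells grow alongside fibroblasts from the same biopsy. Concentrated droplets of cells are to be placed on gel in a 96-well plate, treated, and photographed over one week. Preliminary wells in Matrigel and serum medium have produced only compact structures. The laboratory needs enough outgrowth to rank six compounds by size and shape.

A hasty ranking could mistake movement of the gel for drug activity. Collagen I is the obvious additive for promoting outgrowth, but it activates fibroblasts, which contract the matrix and can destroy it in roughly five days. A contracted culture looks smaller, as though it had responded. No collagen concentration is known to be safe. The essential choice is therefore pure Matrigel, with the stimulus for invasion supplied in the medium.

1. Grow cancer-associated fibroblasts, ideally myofibroblastic and near passage four, to 80–90% confluence in DMEM/F12 with 10% fetal bovine serum. Centrifuge their medium, filter at 0.22 µm, pool it and store at −80°C.
2. Combine it 1:1 with complete Endothelial Cell Growth Medium 2, which contributes EGF, FGF2, IGF1 and VEGF. Merely reducing serum fails to sustain the fibroblasts.
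3. Allow 30 µL of 4 mg/mL Matrigel to set in each well for two hours.
4. Spot 5,000 cells in 5 µL on the surface. If embedding is required, add another 10 µL of gel and inject the cells centrally before it sets. Dispersed cells grow slowly and form small structures.
5. Feed with the mixture, adding compounds or vehicle. Renewal every two to three days is reasonable, though untested.
6. Inspect untreated wells of every isolate throughout for retraction, particularly from day five, and for fibroblasts spreading on the plate bottom.
7. Stain for E-cadherin and vimentin to verify that both populations remain. Double-positive cells suggest partial epithelial–mesenchymal transition and are not scored as fibroblasts.
8. Record area and complexity, defined as perimeter²/(4π × area). A circle scores one, and irregular outlines score higher. Rank compounds by the reduction in each measure relative to the same isolate's vehicle wells.

Support for this procedure is narrow and largely qualitative, so the untreated wells matter. Irradiation and assays beyond seven days require separate validation.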